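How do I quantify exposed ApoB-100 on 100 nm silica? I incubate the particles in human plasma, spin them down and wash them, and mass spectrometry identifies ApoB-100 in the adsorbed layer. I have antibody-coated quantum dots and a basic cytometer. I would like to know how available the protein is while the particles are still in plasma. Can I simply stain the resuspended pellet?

That only tells you about buffer. In 50% plasma, expect around 5–20% as much fluorescence, even with free ApoB-100 depleted and the epitopes still attached. Few targets support that range, so run both conditions.

Your cytometer will struggle to see these particles individually. Raise their concentration until side scatter separates from a probe-only blank, so that each event pools many particles. Then lock concentration, flow and gains, and check that 5% of your buffer signal would be measurable.

Titrate the dots in buffer and in depleted 50% plasma, shake for an hour at 37 °C, and run unwashed. Subtract background, fit Hill curves to the mean fluorescence, and compare plateaus.

To explain the gap, swap the order. If particles exposed to plasma and washed stain normally in buffer, you haven't lost the protein. If particles stained in buffer and washed stay bright in plasma, the optics are fine. Together, those results mean that plasma impedes binding. Do assay residual ApoB-100, because competition gives the same pattern.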